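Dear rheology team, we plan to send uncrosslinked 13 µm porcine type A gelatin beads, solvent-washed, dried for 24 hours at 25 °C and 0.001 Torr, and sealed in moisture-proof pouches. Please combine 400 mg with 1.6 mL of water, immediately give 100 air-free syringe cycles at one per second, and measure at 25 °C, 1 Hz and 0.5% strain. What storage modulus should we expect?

Damp in transit is the usual concern, but your pouches take care of it. We would look at the lack of any interval between adding liquid and applying force. In such a procedure, the reading reflects how quickly the particles wet as well as how strongly they bind, and wetting can depend on how they were dried.

Air-dried beads of this size give roughly 120 Pa with your recipe. Expect less from yours, because high vacuum delays hydration even at 25 °C, probably leaving the beads unable to bond for much of the mixing. The low figure could be mistaken for damaged gelatin, although soaking removes the deficit.

If immediate mixing matters to your application, please send beads air-dried for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, packed at stable mass with no vacuum step. Otherwise, send the powder as planned, and we will leave it in water for an hour before starting the cycles.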